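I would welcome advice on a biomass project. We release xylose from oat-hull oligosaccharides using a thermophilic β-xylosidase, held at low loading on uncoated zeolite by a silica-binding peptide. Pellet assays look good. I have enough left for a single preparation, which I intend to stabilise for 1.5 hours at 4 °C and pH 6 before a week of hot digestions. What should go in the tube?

Spend your one preparation on 10% glutaraldehyde, using 40 µL of 25% stock and 60 µL of buffer per 5 mg of zeolite. A cautious 0.5% could leave nearly half, or more, of your xylosidase able to leach. The peptide can let go, and the support cannot bond with the reagent, so you need enough links between proteins despite the cold. Afterwards, confirm that 1 M betaine at pH 6 extracts activity from a reserved untreated pinch but none from a treated one. Assay that treated solid too, because the dose is borrowed from a few other glycosidases.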